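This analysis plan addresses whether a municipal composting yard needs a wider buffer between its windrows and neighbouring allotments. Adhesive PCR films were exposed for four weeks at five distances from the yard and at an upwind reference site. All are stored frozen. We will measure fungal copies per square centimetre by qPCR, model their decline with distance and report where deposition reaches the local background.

A rushed analysis could report background levels at the fence simply because extraction lost the DNA. Acetone or ethanol soaking, followed by extraction of the dried residue, can eliminate amplification altogether.

We will therefore bead-beat loosely folded film directly in lysis buffer, after confirming that its adhesive stays intact. Recovery should resemble that of spores added without film. That expectation has only modest support, so we will first divide copies from spiked, dried film by copies from identical pipetted aliquots. Distance modelling will proceed only if this ratio is near one and blanks are clean.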